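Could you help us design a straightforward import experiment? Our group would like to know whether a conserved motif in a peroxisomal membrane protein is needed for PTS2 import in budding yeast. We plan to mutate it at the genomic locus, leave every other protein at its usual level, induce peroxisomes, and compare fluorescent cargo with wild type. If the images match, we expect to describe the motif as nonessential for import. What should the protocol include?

Leaving every other protein at its usual level means leaving Pex7 abundant, and that can make a defective mutant look healthy. In oleate-induced S. cerevisiae, loss of the Pex13 KPWE motif has no obvious effect on PTS2 import until Pex7 is cut about tenfold. The mutant then fails markedly, while wild type carries on. This is not established for other motifs, but the same reduction is where you should begin.

If your mutant is plainly defective at native expression, that is enough. Otherwise, place a tetracycline-responsive riboswitch just before the PEX7 start codon in mutant and wild type, and add a single FLAG tag to the Pex7 C terminus.

Grow the cells for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40, with 250 µM tetracycline to lower Pex7. View the strains side by side at native and reduced levels, following POT1–GFP as the PTS2 cargo and RFP–FOX2 as the PTS1 control. Blot samples from the same flasks to verify that Pex7 has fallen equally. Should wild type lose import, use a gentler reduction.

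Next, see whether the carrier collects with membranes at native expression. Spin lysates at 2,000g to clear them and at 20,000g to collect membranes. Solubilize these, immunoprecipitate Pex7–FLAG, and compare the pellet's share of the total between strains. Include pex18∆ pex21∆ and pex5∆ pex9∆ controls; in the KPWE mutant, the first abolishes the enrichment and the second barely alters it. A pellet cannot distinguish matrix Pex7 from Pex7 held outside, so use protease protection before assigning a location.

Hold back the word "nonessential" until you have the low-carrier images. If they show that only the mutant's PTS2 cargo is mislocalized at matched Pex7, describe the motif as required when Pex7 is in short supply.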